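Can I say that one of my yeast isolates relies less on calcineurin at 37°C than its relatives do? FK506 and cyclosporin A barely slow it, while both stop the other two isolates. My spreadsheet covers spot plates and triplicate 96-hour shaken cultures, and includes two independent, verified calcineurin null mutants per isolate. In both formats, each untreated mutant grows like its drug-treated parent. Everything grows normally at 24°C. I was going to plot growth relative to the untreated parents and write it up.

Weak drug responses arise when a strain has little need for the target, or when the drugs leave much of the target working. The second possibility matters whenever inhibitors are your only evidence. FK506 and cyclosporin A bind different proteins, but both can underperform in one isolate while stopping its relatives. You would then expect a deletion to be more damaging. Even a deletion can look deceptively fit on agar and lose that advantage in liquid.

Your null mutants settle both points. They have no functional calcineurin left to inhibit, yet they match the treated parent, so incomplete inhibition does not explain the mild response. They also keep growing in shaken culture, so their advantage is not confined to plates.

Go ahead with your plot. Show drug-treated and mutant growth relative to each untreated parent, with both independent mutants, the variation among replicates and the 24°C controls. You can state that this isolate depends less on calcineurin for growth at 37°C in the media you tested.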